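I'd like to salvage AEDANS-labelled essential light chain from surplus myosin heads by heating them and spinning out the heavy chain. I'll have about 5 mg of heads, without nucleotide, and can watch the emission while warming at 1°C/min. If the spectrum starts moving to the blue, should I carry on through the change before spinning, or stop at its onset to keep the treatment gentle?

Best answer: Your stopping rule depends on knowing what the product looks like, and so far you only plan to look at it inside a complex. A subunit on its own can enclose an attached probe as well as its partner did, or better. The signal that people associate with damaged, clumped protein may therefore belong to the soluble product.

Stop at the onset and you risk leaving most of your light chain on the heads. Its dye can emit at roughly 491 nm there and 486 nm once free, so the blue step, centred near 45–46°C without nucleotide, is probably the chain being shed as the regulatory domain melts.

I would carry on, after a small pilot. Scan a little labelled chain that has never been bound, alongside unheated heads, to confirm which way release moves your spectrum. Heat that free sample too, and check that I450/I535 holds steady. Then take aliquots of heads through and beyond the step, cool them and centrifuge for 20 minutes at 140,000 g. Choose the lowest temperature that leaves light chain without heavy chain on a gel of the supernatant, and budget for recovering about 40%, since aggregates may trap the rest.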